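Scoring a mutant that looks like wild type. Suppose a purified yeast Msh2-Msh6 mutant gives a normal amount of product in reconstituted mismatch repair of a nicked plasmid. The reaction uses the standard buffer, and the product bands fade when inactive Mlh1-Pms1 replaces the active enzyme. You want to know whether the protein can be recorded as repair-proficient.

Possible problem: The buffer may be concealing a defect. Msh2-Msh6-S1036P gives full, endonuclease-dependent repair at 100 mM KCl. At 140 mM it is badly impaired in activating Mlh1-Pms1, and its repair drops while that of wild type does not. How common this is cannot be judged from the one mutant known to do it, so test yours.

Check:

1. Total the KCl from buffer, protein stocks and dilutions, and equalize it between mutant and wild type.
2. Repeat repair with the two proteins side by side at 100 and 140 mM total KCl. Omit Mlh1-Pms1 from a background tube at each level.
3. Examine nicking by denaturing gel and Southern blot at both levels. Switching assays while staying at 100 mM would still miss S1036P.

Action: When both proteins lose activity at 140 mM, retest at an intermediate level. When only the mutant does, record a salt-sensitive defect. When it equals wild type in all four comparisons, record it as proficient under those conditions, with the KCl totals.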